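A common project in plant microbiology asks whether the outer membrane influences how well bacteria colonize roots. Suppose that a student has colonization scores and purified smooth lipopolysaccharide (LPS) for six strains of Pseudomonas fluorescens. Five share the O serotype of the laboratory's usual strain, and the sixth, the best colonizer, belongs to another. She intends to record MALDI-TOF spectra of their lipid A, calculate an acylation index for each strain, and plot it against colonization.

The sixth strain's serotype deserves attention, because its core may also differ. Standard hydrolysis (1% acetic acid, 1% SDS, 100°C, one hour) might release only an unrepresentative fraction of its lipid A, misplacing the most influential point on the plot. Intact LPS is barely detected, so the spectrum would still look clean.

Cleavage must therefore be verified before any index is calculated.

1. Hydrolyze a little of each LPS beside one known to cleave.
2. Compare equal treated and untreated loads by silver-stained SDS-PAGE. A residual ladder fainter than tenfold-diluted untreated LPS indicates roughly 90% cleavage or better.
3. Where the ladder persists, raise both reagents to 2%, then 4% if necessary, sampling hourly for four hours at each strength.
4. Prepare each strain under the mildest conditions that remove its ladder.
5. Confirm any escalated spectrum using independently prepared LPS heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.

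Acid can strip acyl chains and lower the index, so also compare an easily cleaved strain under standard and stronger conditions. The frequency and cause of resistance are unsettled, and serotype alone cannot predict it.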